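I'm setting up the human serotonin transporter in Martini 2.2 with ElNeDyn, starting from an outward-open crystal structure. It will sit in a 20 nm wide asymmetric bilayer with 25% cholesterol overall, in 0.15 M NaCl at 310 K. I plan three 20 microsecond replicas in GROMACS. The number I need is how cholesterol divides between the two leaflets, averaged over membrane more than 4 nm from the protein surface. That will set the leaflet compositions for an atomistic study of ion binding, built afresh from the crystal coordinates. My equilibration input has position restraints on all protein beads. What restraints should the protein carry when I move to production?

The quantity wanted is a count of cholesterol in each leaflet, well away from the transporter. Cholesterol flips readily in Martini on this timescale, so the count responds to its affinity for each leaflet's lipids and to any packing imbalance between the leaflets. The protein enters mainly through the area it occupies on each side and any bending it imposes.

ElNeDyn's elastic network will hold the fold near the outward-open structure even without position restraints. Suppressing conformational change would matter for a study of transport, but the atomistic system will be rebuilt from the same crystal coordinates, so it suits this purpose. Inaccurate side chains or loops will not be carried forward either.

Keeping position restraints would fix the protein's tilt and could preserve a poor initial orientation, deforming the nearby bilayer. Releasing them lets the protein drift and rotate, which is harmless when distances are measured from its surface in each frame. Overly sticky cholesterol binding sites should also matter little, because a few bound molecules are a small share of the hundreds present. A 20 nm box leaves a useful area beyond the 4 nm cutoff.

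What could imitate a real leaflet preference is the starting phospholipid count. Phospholipids will essentially not flip, so cholesterol will tend to fill whichever leaflet was built short. All three replicas would share that bias, and no choice of protein restraints would remove it. The result therefore belongs to these particular phospholipid numbers, whose proportions should carry into the atomistic build.

I would remove all position restraints for production and keep the standard elastic network, which is the ordinary setup. My one check would be to plot the distant cholesterol fraction in each leaflet over time, assigning molecules against the local midplane, and average only after the three replicas reach a common plateau. I am confident in this restraint choice and expect 20 microseconds to be ample, though less sure how closely the Martini partitioning will match an atomistic membrane.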